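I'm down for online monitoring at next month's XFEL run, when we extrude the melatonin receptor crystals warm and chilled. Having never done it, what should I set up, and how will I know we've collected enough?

Set up OM (OnDA) for live hit rates, with Cheetah and CrystFEL, or the facility's equivalents, indexing close behind. You have enough when each temperature's merged data and maps stop improving. Budget roughly 20,000 to 30,000 indexed patterns each, and 50,000 or more for subtle differences.

1. Beforehand, get computing access and rehearse on old data, with your expected cell, a reference model and a merging script.
2. At the start, check darks, mask bad pixels and nozzle shadows, and refine the geometry on a standard such as lysozyme.
3. Tune peak finding on real images, then track hit rate, indexing rate, resolution and cell. Indexed patterns per minute at each temperature tells you how much longer you need.
4. Log the temperature, syringe and flow for every run, and keep warm and chilled data separate.
5. When chilling, watch for sharp rings around 4 to 4.6 Å. Tell the beamline staff immediately, because crystallised lipid gives false hits and can damage the detector.
6. Watch the stream with the beam on. Chilled lipid that stays cubic may stiffen, widen and form lumps, putting more crystals in the beam. Overlaps then lower the fraction of hits indexed, but indexed patterns per minute can still rise, so try multiple lattice indexing before diluting.
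7. Merge hourly, aiming in the outer shell for nearly full completeness, multiplicity above about 50 and CC1/2 above about 0.3.

Before stopping, compare the warm minus chilled difference map with one made from two random halves of a single temperature. That gives you a conservative picture of the noise.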